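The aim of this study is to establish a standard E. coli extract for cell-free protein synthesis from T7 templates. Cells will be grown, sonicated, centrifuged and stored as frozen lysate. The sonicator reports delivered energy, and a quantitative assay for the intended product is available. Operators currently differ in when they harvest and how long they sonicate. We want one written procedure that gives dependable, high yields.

The central question is whether the value of run-off, a warm incubation of clarified extract, changes with lysis energy. BL21 Star (DE3) performs well without it after optimal sonication but benefits after about twice that dose. Deciding by strain, or adjusting one factor at a time, would conceal this reversal.

1. We will harvest exponential and stationary cells and resuspend each gram in 1.3 ml of buffer.
2. We will sonicate 1 ml portions on ice to 270, 540 or 1,070 J/ml, defining dose as delivered energy over suspension volume. These levels assume a 3 mm probe at 50% amplitude, cycling 10 seconds on and 10 off. Another setup will require recalibration.
3. Lysates will receive DTT to 3 mM and be spun at 12,000 × g for 10 minutes at 4°C.
4. Half of each supernatant will be flash-frozen immediately. The remainder will spend an hour at 37°C and undergo an identical spin before its supernatant is frozen.
5. The twelve resulting extracts will each supply three reactions, run at 30°C for 20 hours. We will measure the soluble intended product, since a GFP reporter could order the extracts differently.
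6. For every energy and harvest, we will compute R = yield with run-off / yield without run-off. We predict that R will exceed one at the highest energy.
7. We will fit a factorial ANOVA, with the interaction between energy and run-off as the primary test.
8. We will verify the highest-yielding combination using an independent culture.

Optimal energy with direct freezing is the likeliest choice, since rescue can be partial. The final procedure will specify both a target dose and what to do after overshooting it. Existing evidence is narrow and supports the direction of the rescue better than its magnitude. Our conclusions will not extend to native promoters or other means of lysis.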